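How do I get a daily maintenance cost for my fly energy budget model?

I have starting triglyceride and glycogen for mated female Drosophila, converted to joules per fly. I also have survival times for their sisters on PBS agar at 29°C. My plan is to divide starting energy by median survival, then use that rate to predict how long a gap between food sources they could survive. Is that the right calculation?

That division assumes the flies died empty. On PBS they can die with fuel remaining, which would inflate your daily cost and understate the gap their reserves could cover. No standard correction exists.

Repeat the fast on holidic mineral agar, where survival can stretch to roughly ten days at most. Per final litre, supplement 20 g autoclaved agar in water at 60°C with sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Separately add 250 mg apiece of CaCl₂·6H₂O and MgSO₄, 25 mg apiece of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. These figures are recalled, so check them.

Measure both stores at intervals and near death, then calculate:

Daily cost = (starting energy − remaining energy) / days elapsed.

Support for the medium effect is still slim, so include PBS, water agar and pH-matched mineral agar without the acid's roughly 10 kcal/L. If calorie-free media disagree, the shorter survival is not set by energy alone. Apply your fitted rate only to that medium, strain, sex and temperature.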